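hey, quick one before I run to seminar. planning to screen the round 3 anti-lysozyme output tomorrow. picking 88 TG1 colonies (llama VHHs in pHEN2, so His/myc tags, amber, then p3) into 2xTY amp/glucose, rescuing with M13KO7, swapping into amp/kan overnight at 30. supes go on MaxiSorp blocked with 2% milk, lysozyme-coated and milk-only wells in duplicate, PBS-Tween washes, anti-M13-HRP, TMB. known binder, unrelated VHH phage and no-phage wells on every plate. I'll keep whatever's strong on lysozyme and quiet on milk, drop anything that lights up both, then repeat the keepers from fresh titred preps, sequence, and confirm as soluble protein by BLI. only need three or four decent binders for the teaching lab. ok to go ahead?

The VHH first has to get onto the phage, and your strain and media allow that. TG1 suppresses the amber codon often enough to make the p3 fusion, glucose keeps expression down during initial growth, and the swap into amp/kan lifts that repression while selecting for helper infection. Suppression is partial, so some free VHH will reach the supernatant and could compete for lysozyme without being seen by anti-M13. That might dim a few clones, but a coated well generally has plenty of sites, and each bound phage gives a large signal. Your known binder will show whether detection is working.

The next question is whether phage could stay in the well for the wrong reason. Lysozyme is strongly positive at neutral pH and the phage coat is negative, so milk-only wells would not reveal that attraction. Your unrelated VHH phage on lysozyme does test it, and the salt and Tween in the washes help limit background. Clones that bind milk or plastic should light up both wells and be dropped. Casein could associate with the lysozyme and mask some epitopes, but severe masking should show in the positive control, and cow's milk contains too little lysozyme to be a plausible competitor.

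Untitred supernatants will favour good growers and good displayers, so the first ranking will not be an affinity ranking. You cover that with fresh titred repeats, while sequencing exposes the duplicates that are likely after three rounds. BLI on soluble protein then removes anything that only works when attached to phage. You may lose some weak or poorly displayed binders along the way, but that costs little when you only need three or four.

Yes, go ahead as planned tomorrow. I am fairly confident that the risk of carrying a false binder through to the teaching lab is low, and 88 colonies is a sensible first screen, although the number of distinct binders will depend on how diverse round three remains.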